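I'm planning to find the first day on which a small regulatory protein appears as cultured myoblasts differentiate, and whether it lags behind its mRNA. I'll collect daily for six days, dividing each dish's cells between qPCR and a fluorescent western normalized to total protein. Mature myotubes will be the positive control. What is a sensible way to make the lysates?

Variation between dishes often confuses such timing, but your RNA and protein will come from the same one.

Consider instead what "first appears" means: the moment when the recovered amount crosses a detection threshold. Any loss during preparation makes a rising quantity cross that line later. If your protein dissolves incompletely, the early days will read as blank, and you could report a translational delay that the buffer created. A total protein stain would hardly register the loss of one minor species.

Hot SDS is a reasonable starting point, but even at 4% it can underreport a target. Weak RGC-32 expression in B cell lines can stay invisible unless 300 mM NaCl is added. The reason is unproven, and your protein may behave differently, so run a pilot before the series.

Take an early sample with plenty of transcript, plus your myotubes, and halve each. Lyse the halves in 4% SDS sample buffer with or without 300 mM NaCl. Don't substitute KCl, which precipitates SDS. Sonicate and heat them alike, load equal cell equivalents, and measure whole, unsaturated bands, since salt can distort lanes. If there is no gain, stay with the standard recipe. If there is a repeatable one, verify the band by knockdown and use salt for all six days.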